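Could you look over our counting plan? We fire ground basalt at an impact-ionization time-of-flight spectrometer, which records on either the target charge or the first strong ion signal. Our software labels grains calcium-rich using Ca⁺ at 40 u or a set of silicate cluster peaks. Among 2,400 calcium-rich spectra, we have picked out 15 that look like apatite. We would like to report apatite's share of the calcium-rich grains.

First establish whether ion triggering removes Ca⁺ on your instrument. A record started by an arriving ion can omit that ion and everything lighter. Silicates could then still qualify through their clusters while apatite drops out, making 15/2,400 too low. That is untested for your material, so check it.

1. Crop charge-triggered spectra where your ion-triggered records typically begin, and reclassify them. Search ion-triggered spectra outside the class for apatite too. If the minerals are recognized equally well in both modes, keep the pooled fraction.

2. Otherwise, tabulate mineral against mode and find f, the charge-triggered share of the class. All 15 apatite spectra would be charge-triggered by chance with probability f^15. Use the binomial tail if only most are.

3. Given a strong association, count only charge-triggered spectra, dividing the k apatite records by the N calcium-rich ones. Attach an exact binomial interval, and give 15/2,400 as a conservative low estimate.

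This overcorrects if apatite trips the charge trigger more readily than the silicates do.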